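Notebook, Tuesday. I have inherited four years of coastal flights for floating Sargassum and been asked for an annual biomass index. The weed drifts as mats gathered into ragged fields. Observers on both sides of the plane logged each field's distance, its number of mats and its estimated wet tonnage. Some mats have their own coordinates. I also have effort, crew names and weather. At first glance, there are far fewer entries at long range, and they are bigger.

However the observers bundled mats into fields, the number of mats and their combined weight stay the same. That gives me something to test. A field under the plane might become two entries, while its twin farther off becomes one. A detection curve would interpret this as loss, even with field size as a covariate. A false detection probability of 0.8 would add 25% to my estimate.

So my first job is to plot entries, mats per entry, total mats and total tonnes in equal-width distance bands, pooled and for each year. I'll use mat coordinates where I have them and confirm that the routes were chosen without regard to the weed.

The two totals decide the model. If they stay flat while fields get fewer and larger, I'll use a strip over that range. If they sag, I'll narrow it or fit detection to single mats, with mat weight as a covariate. A few enormous fields could disguise a decline, so I'll bootstrap transects before trusting the plot.

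For the strip, D = ΣB/(2wL), with ΣB the tonnes inside, w the half-width and L the length searched. Keeping whole fields that straddle the edge is tolerable for a consistent index, but overstates absolute density. I'll bootstrap the interval too, and see whether narrower strips agree.

Then I need comparable years. I'll calibrate observers from independent estimates of the same mats and their counts on shared flights. I'll fit two log-link models: gamma for tonnes per entry, and Tweedie for entry counts, offset by log effort and log observer efficiency. Candidate terms are wind, swell, haze, cloud and temperature, chosen by AIC and checked with simulated residuals. Sparse strata get random space-time interactions. I'll multiply the predictions at common conditions, sum by area and carry through both uncertainties.

This remains a relative index, since even detection can still be incomplete. I have no ground truth, and my width must come from these flights.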